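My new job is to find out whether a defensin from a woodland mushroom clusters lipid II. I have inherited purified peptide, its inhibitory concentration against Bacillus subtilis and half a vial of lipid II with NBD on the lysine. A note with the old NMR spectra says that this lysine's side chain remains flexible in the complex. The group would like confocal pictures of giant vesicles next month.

That half vial is tempting, but what does a flexible side chain really tell me? It can wave about while the defensin holds the stem's backbone rigid. A dye there could still obstruct binding or assembly, and I would mistake smooth vesicles for a true negative. I have no membrane data clearing the stem, so my label belongs at the distal end of the isoprenyl tail.

That means making some. I will phosphorylate omega-azido undecaprenol and let MraY and MurG add the headgroup from UDP-MurNAc-pentapeptide and UDP-GlcNAc. For the click reaction I need the azido-lipid II at 0.1 mM, NBD-alkyne at 0.3 mM, copper sulfate at 0.1 mM, THPTA at 0.5 mM and ascorbate at 1 mM, in 1:1 water/methanol. After a night under foil at room temperature, it goes over DEAE cellulose, and I quantify it by phosphate.

Next I electroform DOPC vesicles in 300 mM sucrose with roughly 0.4 mol% probe. They go into defensin in 300 mM glucose on BSA-coated slides. With 488 nm excitation, I am looking for patches that appear only after treatment.

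How far can I trust the new probe? Support for switching is only qualitative, from one ligand, and mine might touch the tail. If I see nothing, I will try the other label position and compare binding against native lipid II, though binding cannot vouch for assembly. Whatever I see, I need an answer with no dye present. I will book atomic force microscopy now, for supported bilayers with 1 mol% native lipid II and blanks without it.

Before saying anything about Bacillus, I will repeat in 1:1 DOPC/DOPG, with and without 1 mM calcium, since behaviour in plain DOPC may not carry over. I will also titrate across the inhibitory concentration to find where assembly starts. Pictures of patches alone will not let me claim oligomers or a killing mechanism.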